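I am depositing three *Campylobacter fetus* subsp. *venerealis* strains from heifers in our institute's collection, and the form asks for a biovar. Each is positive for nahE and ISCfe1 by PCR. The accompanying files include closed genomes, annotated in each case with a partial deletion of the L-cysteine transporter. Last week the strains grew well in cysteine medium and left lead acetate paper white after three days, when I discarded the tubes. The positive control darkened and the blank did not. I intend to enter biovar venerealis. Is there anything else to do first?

Go ahead and enter biovar venerealis for all three.

White paper after three days would ordinarily leave the question open. Roughly one intermedius strain in five releases H₂S too slowly to register by that point, even when it grows well. For an otherwise uncharacterised strain, I would ask you to keep the tube until day five, when most slow producers have shown themselves, and to test any remaining negative with the L-cysteine transporter PCR.

Your genomes already answer the question that those steps address. A slow intermedius strain has a complete transporter, whereas yours carry the partial deletion characteristic of biovar venerealis. That deletion explains the white paper, and the PCR would only examine the same locus again. There is no reason to set up fresh tubes.

On the form, give the two subspecies markers and record the phenotype as H₂S-negative by lead acetate paper in cysteine medium at 72 hours. Cite the deletion and the genome files alongside it, so that future users can see what supports the assignment.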